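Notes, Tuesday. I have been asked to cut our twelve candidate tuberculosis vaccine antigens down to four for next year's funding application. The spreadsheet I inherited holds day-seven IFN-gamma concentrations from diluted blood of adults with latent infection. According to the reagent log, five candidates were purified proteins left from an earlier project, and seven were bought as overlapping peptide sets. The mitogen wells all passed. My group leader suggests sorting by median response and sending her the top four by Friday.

Sorting would assume that every candidate had the same chance to stimulate, and I doubt they did. Short peptides can work overnight yet give almost nothing after a week in whole blood, probably because proteases clear them while the dividing cells still need antigen. I could end up shortlisting by reagent type. The mitogen wells only tell me that the cells could respond. So I won't rank across formats, or drop any of the seven on these data.

What I need is all twelve as recombinant proteins. I'll specify low endotoxin and work out each exposure as EU/mL = EU/mg × µg/mL ÷ 1,000. To stay below about 0.1 EU/mL at my dose, I need under 20 EU/mg. The five old stocks need checking too, since contamination could flatter them.

This format effect rests on thin evidence, and laboratories disagree, so I should establish it here first. I'll run a known antigen as peptides and as protein, overnight and for seven days, in sensitized and unexposed people. Peptide responses that appear only overnight would point to an artifact. Protein responses in unexposed people would suggest contamination or cross-reactivity, and those donors will set my positivity threshold.

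For the rerun, I'll mix 100 µL of 10 µg/mL protein with 100 µL of blood diluted 1:5 in RPMI with glutamine, giving 5 µg/mL in 1:10 blood. That plate scale needs a pilot, because the support comes from 1 mL cultures. Each donor gets medium, mitogen, a known protein antigen and an irrelevant protein made the same way. After seven days at 37°C in 5% CO₂, I'll harvest, measure IFN-gamma, subtract each donor's background, and then rank.

If we can't afford proteins, I'll compare all twelve as peptides by overnight ELISpot, noting that it favors circulating effector cells. On Friday she gets this plan and a revised date.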